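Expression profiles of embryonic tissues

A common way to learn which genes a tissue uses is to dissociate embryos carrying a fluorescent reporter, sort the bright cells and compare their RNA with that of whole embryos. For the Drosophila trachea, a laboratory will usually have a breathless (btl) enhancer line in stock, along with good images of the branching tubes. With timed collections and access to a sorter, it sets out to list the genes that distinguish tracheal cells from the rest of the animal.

Choose the label by everything it marks, and avoid btl alone when the profile must be tracheal. At the microscope, the eye picks out tubes and disregards other signal, but a sorter accepts any cell that is bright enough. Besides trachea and ventral midline, a direct btl reporter marks amnioserosa, lateral ectoderm and endoderm. Expect a mixture with only about twofold enrichment of trachealess. Subtracting a midline profile leaves the other three tissues unaccounted for.

Consider a different enhancer, or two labels that coincide only in trachea, and validate your choice as follows.

1. Image the exact construct at high gain through whole embryos of every stage to be collected. List all fluorescent tissues.

2. Make a pilot sort at several gate stringencies. By qPCR, find the sorted-to-whole-embryo ratio for markers of the target, each additional labelled tissue and one unlabelled tissue.

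3. Read these ratios together. A marker exclusive to the target is enriched by roughly p/f, where p is the target's share of sorted RNA and f is its share of embryo RNA. Expression elsewhere and array compression reduce the ratio, so trachealess gives no direct reading of purity. Lingering markers of unlabelled tissue suggest carryover, which tighter gates may reduce. Off-target markers that rise as much as the target's call for another label.

4. After profiling, group genes in log2 signal bins of about 0.5. Where in situ annotations exist, count target, ubiquitous, other-tissue and unexpressed genes in each bin. The last class may include staining false negatives.

5. If enrichment remains modest, call the cells reporter-positive and confirm candidates by staining. The mixture can still serve for comparing mutants with controls.

The evidence rests on one reporter and does not separate label breadth from gating and measurement effects. Treat btl-GAL4, which is untested here, as suspect until it passes steps 1 to 3. For imaging, btl remains suitable.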